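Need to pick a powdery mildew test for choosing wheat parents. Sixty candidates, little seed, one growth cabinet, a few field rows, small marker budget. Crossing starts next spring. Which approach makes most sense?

I'd use a detached leaf test on all sixty, backed by short field rows, and save the markers for the finalists. Leaf segments need very little seed or cabinet space, while the field picks up the adult plant resistance that seedling tests miss and that tends to last longer.

1. Sow the field rows first if your season allows a reading before crossing. Use 10 to 15 seeds per hill plot, in two replicates if possible, with a susceptible spreader alongside and generous nitrogen. Reserve crossing seed before you start.
2. Raise four or five seedlings per candidate, away from mildew, for about ten days. Lay 3 cm pieces of first leaf, upper side up, on 0.5% water agar with about 50 mg/l benzimidazole. Put a susceptible check in every dish.
3. Dust them evenly with fresh spores from two or three local isolates, in separate dishes, or a local bulk population if that is all you have. Keep them at 17 to 20 °C with 16 hours of light, score from 0 to 4 after eight to ten days, and repeat once. Shake the source plants the day before so the spores are young.
4. Score percentage leaf cover in the field two or three times from stem extension to early grain fill. Lines that are susceptible as seedlings but stay fairly clean as adults are especially valuable.
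5. Genotype the best 10 to 15 for Pm38 (Lr34), Pm46 (Lr67) and any major genes their pedigrees suggest, then pair parents with different sources of resistance.

If field scores won't arrive before crossing, choose on the leaf test, markers and existing trial records, make extra crosses, and drop the weak ones once the rows are scored. Whole seedlings in trays are simpler if you have only one mildew population or no bench for agar work. Markers alone make sense only when the pedigrees are well documented.

Grow on the seedlings you clipped, vernalizing them if needed, and they can serve as crossing plants or replenish your seed.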